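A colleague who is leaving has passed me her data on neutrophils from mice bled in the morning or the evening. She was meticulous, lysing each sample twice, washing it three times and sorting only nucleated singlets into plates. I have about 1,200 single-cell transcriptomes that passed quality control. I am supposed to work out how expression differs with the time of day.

Her care does not rule out red cells riding along with the neutrophils, since the gate only demanded a nucleus. Perhaps two-fifths of these wells hold globin, occasionally in huge amounts, though the evidence is slim and my own histogram must decide. I will plot each well's average of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Troughs will set my tier boundaries, and without troughs the score stays continuous. Convincing neutrophils with adequate non-globin depth will remain, and this covariate goes beside time of day, because reads lost to globin could resemble a rhythm.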